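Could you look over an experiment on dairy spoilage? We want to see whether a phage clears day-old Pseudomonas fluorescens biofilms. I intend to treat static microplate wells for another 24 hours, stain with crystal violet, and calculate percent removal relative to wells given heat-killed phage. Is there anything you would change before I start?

Add wells given an equal volume of plain medium (U), and calculate removal as 100 × (1 − live/U) after subtracting blanks. Heated stock may itself build biofilm, which would exaggerate removal or hide stimulation. That appears to happen in young Shewanella oneidensis biofilms with phage Thanatos, though labs' results differ, so check yours as a separate treatment in three independent experiments. Report live/U and heated/U. If heated/U stays around one, either reference works. Otherwise, show both comparisons and quote removal against medium.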